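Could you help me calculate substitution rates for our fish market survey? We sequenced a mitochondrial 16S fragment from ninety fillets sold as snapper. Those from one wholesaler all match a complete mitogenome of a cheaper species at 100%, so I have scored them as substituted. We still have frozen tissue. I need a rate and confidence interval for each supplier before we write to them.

Verify that mitogenome before counting any substitutions. If its label is wrong, honestly sold fillets could match it perfectly. Extract your exact 16S region and build a bootstrapped tree with the fillets and several independently identified vouchers of the cheaper fish, the advertised snappers and other plausible species. Fill any gaps, since missing species cannot produce rival hits. If the record clusters with its namesakes and COI agrees, calculate your rates. If it sits elsewhere, set it aside and reassign those fillets against verified references, reporting uncertain ones as unresolved.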